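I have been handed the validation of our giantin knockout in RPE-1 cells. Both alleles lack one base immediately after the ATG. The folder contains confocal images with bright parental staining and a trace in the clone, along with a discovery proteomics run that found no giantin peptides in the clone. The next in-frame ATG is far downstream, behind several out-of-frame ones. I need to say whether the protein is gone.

A frameshift at the start can still leave protein, perhaps up to a tenth of normal, although that estimate comes from just one protein. The intervening ATGs don't guarantee silence, and discovery proteomics can miss what antibodies see. So I'll treat the trace as possibly real.

I need an independent gene deletion with a checked locus and no transcript, stained beside the clone and its parent. Signal above that null means giantin remains, while a match across replicates means background. Until then, I'll write "strongly reduced expression."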